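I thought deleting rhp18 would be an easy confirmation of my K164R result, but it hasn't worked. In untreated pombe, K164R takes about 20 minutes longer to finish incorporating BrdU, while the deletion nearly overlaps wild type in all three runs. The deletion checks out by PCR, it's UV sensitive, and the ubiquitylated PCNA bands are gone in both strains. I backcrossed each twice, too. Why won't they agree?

They probably disagree because pombe K164R behaves as a partly defective PCNA, slowing bulk replication for reasons beyond lost ubiquitylation. That is not settled and may not hold in every background, so test it in yours. Your checks say the deletion worked, so I would believe the result. Deleting rhp18 removes the ligase, whereas K164R also blocks other modifications at that lysine and changes the clamp itself.

Loss of another modification, such as SUMO, remains possible. Also check how the allele was built, because a linked marker or tag could alter PCNA levels and would survive backcrossing. Less likely, trace Rhp18-independent ubiquitylation could be enough for normal timing, or losing Rhp18 could have a second effect that masks the delay.

Make the double mutant and run it beside both singles and wild type, using two isolates each and sampling every 10 minutes. If it is as slow as K164R, the delay is independent of Rhp18. If it looks wild type, the deletion suppresses it. Measure from the onset of incorporation, so late entry doesn't pass for slower replication.

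Meanwhile, sequence pcn1, compare total and chromatin-bound PCNA, and test an identically marked wild-type allele. To explore SUMO, try pli1Δ with and without rhp18Δ, remembering that Pli1 has many targets. A defect with purified K164R in primer extension would support a direct effect.

For now, describe it as a K164R phenotype, probably from partial loss of PCNA function. Attribute a phenotype to ubiquitylation only if both singles share it and the double is no worse. To study ubiquitylation, make rhp18Δ your main strain. Bulk BrdU can miss its subtler defects, so look for lagging late regions by BrdU-IP sequencing at equal overall replication, less chromatin-bound PCNA in late S phase, or more single-stranded gaps by S1 digestion.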